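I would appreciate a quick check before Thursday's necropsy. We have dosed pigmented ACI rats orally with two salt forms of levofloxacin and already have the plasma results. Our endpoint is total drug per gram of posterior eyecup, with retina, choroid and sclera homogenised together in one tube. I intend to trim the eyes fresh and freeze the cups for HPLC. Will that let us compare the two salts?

Yes, go ahead with fresh tissue. A short formalin fixation is useful when retina needs its own value, because fragments of drug-laden pigment can cling to it and exaggerate the result. Your layers all enter one tube, so transfer among them cannot change the total, and fixing would only add a chance of losing drug. Trim consistently, remove the lens and vitreous, then blot, weigh and freeze. Confirm as usual that your extraction recovers drug from pigmented tissue, and compare the salts using one eyecup mean per rat.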